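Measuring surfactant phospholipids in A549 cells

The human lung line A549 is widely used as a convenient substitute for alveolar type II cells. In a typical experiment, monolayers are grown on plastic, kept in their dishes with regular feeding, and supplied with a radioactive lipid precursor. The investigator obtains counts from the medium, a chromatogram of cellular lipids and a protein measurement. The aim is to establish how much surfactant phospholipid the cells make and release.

The most consequential choice is the age of the culture, and about seven days is the appropriate default. In DMEM, lipid secretion per unit protein is greatest near this point, as is expression of the lipid transporter ABCA3. Phosphatidylglycerol synthesis is strongest earlier still and becomes negligible by about day 25.

Allowing several weeks for differentiation seems reasonable because older monolayers cease proliferating, accumulate lipid and regain surfactant protein A. However, their stores include sterol esters, their respiration eventually drops by about two thirds, and a third or so of their cells are dead or dying. Feeding does not prevent this deterioration, which is probably caused by crowding.

Begin with approximately 200,000 cells per 90 mm dish in low-glucose DMEM containing 10% serum, replaced at intervals of two to four days. Substituting Ham's F-12 does not rescue phosphatidylglycerol synthesis. On day 5, introduce serum-free medium containing carbon-14 acetate at 0.5 µCi/mL, and recover the medium and monolayer on day 7. For work centred on phosphatidylglycerol, consider ending the 48-hour incubation on day 4.

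Extract and count the lipids in the medium, then calculate:

Secretion = (lipid counts per mL × mL of medium) ÷ cell protein.

Verify that normalising per cell gives the same trend. Resolve the cellular lipids by thin-layer chromatography and record total incorporation along with composition, since the phosphatidylcholine percentage may climb while labelling declines. Measure viability in an unlabelled parallel well with annexin V and propidium iodide, because cell death also puts lipid into the medium.

The evidence for the precise optimum is narrow and does not distinguish age from density. With another medium or seeding density, compare days 4, 7 and 10, expecting denser cultures to fail sooner. This schedule does not exclude later lamellar body formation, and it may not suit primary, air–liquid interface or three-dimensional cultures.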